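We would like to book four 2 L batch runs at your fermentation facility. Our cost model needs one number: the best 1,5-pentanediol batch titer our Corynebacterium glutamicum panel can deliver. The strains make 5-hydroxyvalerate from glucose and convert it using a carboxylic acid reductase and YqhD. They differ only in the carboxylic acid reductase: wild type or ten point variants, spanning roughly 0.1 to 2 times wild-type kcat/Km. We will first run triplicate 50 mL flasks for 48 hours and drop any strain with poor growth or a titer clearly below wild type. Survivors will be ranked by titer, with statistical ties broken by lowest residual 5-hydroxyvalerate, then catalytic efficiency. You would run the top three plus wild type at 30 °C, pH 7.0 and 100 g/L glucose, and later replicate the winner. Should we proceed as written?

We need the flasks to put the best producer among our four fermenter strains, so let's see how we could lose it. Glucose first becomes 5-hydroxyvalerate, with some carbon escaping as lysine or glutarate. That machinery is identical across the panel, so it shouldn't bias us, although a limited supply could make several reductases tie on titer.

Next, the reductase spends ATP and NADPH to make 5-hydroxypentanal. Could our growth filter discard an excellent enzyme that overburdens its host? It could, but we want the best titer from these strains as built, and one already sick in a flask is a poor bet. Uncontrolled pH and aeration may also shuffle close rankings, but taking three candidates forward allows for that.

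The aldehyde then has several possible fates. YqhD can reduce it to the diol, which should be stable and barely volatile. Otherwise it can cyclize, be oxidized back to the acid, or react with cell components. So disappearance of 5-hydroxyvalerate need not mean product formation.

Now consider our tie-break. If two strains make equal diol and one leaves less 5-hydroxyvalerate, that strain has either made less precursor or lost more along the way. Neither is an advantage, yet we reward it, and then reward the more efficient reductase. With only triplicates, ties could be common, so these rules could fill all three places with fast enzymes. At 100 g/L glucose, those risk outrunning YqhD and accumulating toxic aldehyde, while a slower variant that would have kept producing stays in the freezer. Replicating the winner would never reveal that omission.

We can be confident the tie-break is unsound, though we can't say a slower enzyme will win. Let's book the four runs with that rule changed: among strains tied on titer, we choose variants spanning the activity range, including the slowest.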